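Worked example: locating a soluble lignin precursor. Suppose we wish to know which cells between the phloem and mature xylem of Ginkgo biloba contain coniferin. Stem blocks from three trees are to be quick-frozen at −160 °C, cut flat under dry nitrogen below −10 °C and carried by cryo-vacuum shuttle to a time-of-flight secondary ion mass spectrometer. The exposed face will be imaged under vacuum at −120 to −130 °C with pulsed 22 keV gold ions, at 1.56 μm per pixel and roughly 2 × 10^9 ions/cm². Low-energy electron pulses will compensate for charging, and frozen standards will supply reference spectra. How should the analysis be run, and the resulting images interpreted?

Each ion pulse ejects molecules and fragments from the top few nanometres of the face, and their flight times give a spectrum for every pixel. Freezing holds soluble coniferin where it was in life.

Could the vacuum or beam destroy that frozen surface? At −120 °C, ice sublimes at very roughly 0.1 μm per hour, and more slowly when colder, which is negligible for cells tens of micrometres across. The dose is about 500 times below the usual static limit and delivers only around 7 μJ/cm², far too little to thaw it. The tissue will stay frozen and hydrated.

Run the standards under the same conditions and choose diagnostic fragments, such as the coniferyl alcohol ion at m/z 180, since intact coniferin and sucrose share a nominal mass. Map these from phloem to mature xylem, normalise to total ion counts and overlay the maps on an image of the anatomy. Cells that are consistently bright in all three trees are those containing coniferin, with brightness indicating relative abundance.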